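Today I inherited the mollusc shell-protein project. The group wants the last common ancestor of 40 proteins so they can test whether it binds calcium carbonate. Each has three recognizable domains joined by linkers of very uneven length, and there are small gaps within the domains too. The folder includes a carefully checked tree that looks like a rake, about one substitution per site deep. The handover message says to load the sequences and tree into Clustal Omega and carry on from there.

Above all, I should make the main alignment with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), since I need the root and have several domains. The handover plan is tempting, but with this much divergence, this many indels and such short internal branches, even a perfect guide tree can degrade the root from Clustal Omega or PAGAN. Younger nodes would probably improve, which could fool me. If the group insists on Clustal, I'll let it build its own.

I also want a PRANK alignment, and that program should get our tree, because it benefits throughout.

I'll leave both alignments untrimmed and run marginal reconstruction with likelihood-based indel inference on our checked tree. Wherever the roots disagree, I'll flag uncertainty. An oversized ancestor would worry me: splitting true homologues apart probably creates phantom residues, and seems worse than overmerging.

Will this hold for shell proteins? The support comes only from simulation. If the choice is close, I'll simulate on our tree and count extra, missing and wrong residues at the root alone.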